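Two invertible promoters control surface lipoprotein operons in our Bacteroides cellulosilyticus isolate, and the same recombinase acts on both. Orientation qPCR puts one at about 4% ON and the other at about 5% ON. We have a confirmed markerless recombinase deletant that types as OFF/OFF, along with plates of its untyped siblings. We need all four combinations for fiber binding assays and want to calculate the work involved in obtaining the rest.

Restore the recombinase to your deletant on a replicating plasmid, then cure it once PCR shows both orientations abundant at each promoter.

Deletion merely preserves an existing state, so with independent switches, ON/ON has frequency p = 0.04 × 0.05 = 0.002. Setting the chance of missing it, (1 − p)^n, to 0.05 gives n = ln(0.05)/ln(1 − p), about 1,500 independent clones. Siblings offer even less variety. Plasmid-driven flipping can raise p, and curing freezes the outcome. At p = 0.1, about 30 clones suffice. Evidence is limited to one enzyme, so estimate p from your first cured batch.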